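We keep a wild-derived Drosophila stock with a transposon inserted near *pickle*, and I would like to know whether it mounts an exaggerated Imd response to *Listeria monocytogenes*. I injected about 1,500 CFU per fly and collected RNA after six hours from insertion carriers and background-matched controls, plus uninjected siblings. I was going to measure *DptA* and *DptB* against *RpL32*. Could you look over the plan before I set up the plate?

Make *Attacin D* your main target, reporting 2^(−ΔΔCt) against infected controls. With your challenge, as at six hours after a strong *Providencia rettgeri* infection, both Diptericins can entirely miss a lost inhibitor that *AttD* exposes.

*Defensin* should also work, because it depends on Imd alone with *Listeria*. That changes with the stimulus: *P. rettgeri* adds Toll input, hiding the loss of Pickle, which represses Relish-only transcription.

Other groups report mixed results, so verify that your target exceeds wild type in an infected *pirk* mutant before trusting a negative.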